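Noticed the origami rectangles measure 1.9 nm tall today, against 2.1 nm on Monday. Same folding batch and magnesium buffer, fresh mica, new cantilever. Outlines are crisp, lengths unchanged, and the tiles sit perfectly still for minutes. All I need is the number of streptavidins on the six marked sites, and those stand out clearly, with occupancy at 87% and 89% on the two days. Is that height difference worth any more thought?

No, both 1.9 and 2.1 nm are normal for single-layer origami in liquid. A new cantilever easily accounts for 0.2 nm, because a slightly different tip and tapping force compress the DNA by a different amount.

Crisp outlines, unchanged lengths and stationary tiles tell you the sample is intact and well attached. Your count depends only on seeing streptavidin clearly above the tile, and 87% against 89% is good agreement, so carry on and pool the two days using the same scoring rule.

If you scan a field repeatedly, count from the first good frame, since the tip can occasionally knock a streptavidin off.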